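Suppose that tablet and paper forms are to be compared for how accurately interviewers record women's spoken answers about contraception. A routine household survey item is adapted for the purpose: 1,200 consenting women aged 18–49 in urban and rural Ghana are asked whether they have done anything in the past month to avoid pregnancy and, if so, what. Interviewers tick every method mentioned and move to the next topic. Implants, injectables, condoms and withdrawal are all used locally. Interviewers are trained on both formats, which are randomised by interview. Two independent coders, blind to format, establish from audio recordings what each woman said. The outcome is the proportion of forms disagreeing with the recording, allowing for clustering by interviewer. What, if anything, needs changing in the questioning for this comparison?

The outcome registers a mismatch between what a woman said and what the interviewer recorded. I need to judge the questioning against that.

My first concern is the wording. A woman with an implant may not think she has “done anything” in the past month, and someone using withdrawal may not volunteer it. Without probing, real use could go unmentioned, which would bias a prevalence estimate. Here, though, an unmentioned method is absent from both the audio and a correctly completed form. That is correctly scored as agreement, while a method spoken but not ticked is caught as an error.

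Could the formats draw out different answers? A tablet might affect disclosure, or its layout might tempt interviewers to prompt. But the recording captures whatever is actually said, so each form still has its own valid reference. Randomising by interview balances respondents and interviewers in expectation, training covers both formats, and the analysis allows for clustering.

Could a disagreement arise without an interviewer error? Vague speech or poor audio could produce one, but two independent coders limit idiosyncratic interpretation, and their blinding guards against favouring either format. Any remaining ambiguity should affect both arms similarly.

Could real differences stay hidden because the answers are too easy to record? Short answers may yield few errors. With about 600 interviews per arm and an illustrative error rate of 5%, the 95% interval on the difference would be roughly 2.5 percentage points either way before clustering. That limits the detection of small differences, but is still informative. Adding method-by-method probes might create more opportunities for error, yet it would also change the routine recording task being compared.

Incomplete disclosure therefore does not compromise this measure of recording accuracy. I would leave the questioning unchanged and run the comparison as planned.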